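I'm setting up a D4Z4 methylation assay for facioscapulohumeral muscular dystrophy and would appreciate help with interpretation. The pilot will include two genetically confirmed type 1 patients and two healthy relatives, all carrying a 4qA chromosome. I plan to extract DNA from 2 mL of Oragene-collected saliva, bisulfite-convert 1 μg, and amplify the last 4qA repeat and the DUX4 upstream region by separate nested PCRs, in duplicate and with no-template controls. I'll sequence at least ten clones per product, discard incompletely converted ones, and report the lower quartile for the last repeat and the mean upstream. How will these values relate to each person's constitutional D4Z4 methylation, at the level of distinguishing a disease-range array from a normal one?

Consider what the DNA experiences after spitting. Leukocytes and epithelial cells meet the Oragene solution, which lyses them and stops enzyme activity. Shifting methylation by tens of percentage points would require replication or sustained enzymatic remodelling, and neither is plausible during collection or storage. Bacterial DNA merely dilutes the template.

These cells are not muscle, but D4Z4 hypomethylation is constitutional and shared across somatic tissues. Differences in salivary cell mixture should be small beside the disease difference.

Each clone also comes from one allele. In a patient with two 4qA alleles, normal molecules could obscure the contracted array in a mean, but your lower quartile should fall among the hypomethylated ones. Ten clones will usually capture them, and more can resolve a borderline result.

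Your values should therefore reflect constitutional methylation well enough for this distinction. Expect a low last-repeat quartile in the patients, roughly below 25%, and clearly higher values in relatives without the contraction. The upstream mean pools many repeats from chromosomes 4 and 10, so it should remain normal or only modestly reduced in type 1. A marked reduction in both measures would suggest type 2.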